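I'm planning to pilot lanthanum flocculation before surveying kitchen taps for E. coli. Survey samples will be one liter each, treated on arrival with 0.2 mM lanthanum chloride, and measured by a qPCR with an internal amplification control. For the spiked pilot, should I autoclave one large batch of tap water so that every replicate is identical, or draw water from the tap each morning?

Best answer

People usually worry that lanthanum will inhibit the PCR, but your internal control would reveal that. The bigger issue is that one option gives the pilot material a processing step that the survey material never sees. Making a sample more uniform can also remove the very difficulty that a pilot ought to expose.

With this method, autoclaved tap water can give good capture while the same reagent fails to concentrate bacteria from untreated water at all. Your uniform batch could therefore approve a procedure that throws away about nine tenths of the target from every kitchen. A shortage of alkalinity is the probable explanation, though it hasn't been proved.

Draw the water each morning, and build bicarbonate into the pilot. Spike at 10⁶ to 10⁷ CFU per liter and compare replicates with 0, 10 and 20 mM sodium bicarbonate, always dissolved before the lanthanum. Expect to settle on 20 mM, which is 1.68 g per liter. Don't substitute pH adjustment, which brings no improvement between 7 and 9. The gain differs among species, so use your actual target. Judge it by qPCR of both phases, whatever the flocs look like, and seek more than 60% of the target in the bottom 10% of the volume.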